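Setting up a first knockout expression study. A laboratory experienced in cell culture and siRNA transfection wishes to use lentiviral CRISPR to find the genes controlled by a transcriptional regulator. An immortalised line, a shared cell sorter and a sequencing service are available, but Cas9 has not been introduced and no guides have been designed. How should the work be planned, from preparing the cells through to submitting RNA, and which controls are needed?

Make a Cas9-expressing pool, introduce three guides separately, and harvest sorted cells about four days later, or two for an essential gene. Early pools avoid clonal variation and limit adaptation. Allow eight to ten weeks, once lentiviral biosafety approval is in place.

Begin with authenticated, mycoplasma-free cells and a blasticidin kill curve, typically 2 to 20 µg/mL. Transduce with lentiCas9-Blast, select for seven to ten days, freeze early stocks and maintain selection. Test activity with a guide against a surface protein such as B2M, looking for at least 80% loss among transduced cells.

Meanwhile, design four guides with CRISPick or CRISPOR against shared coding exons, preferably within a functional domain, and clone them into a fluorescent guide vector. Include a non-targeting guide and a safe-locus cutting control, such as AAVS1 in human cells, to account for DNA damage. Package in HEK293T with psPAX2 and pMD2.G, collect at 48 to 72 hours, and titrate on the experimental line.

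Run a pilot at 30 to 50% transduction with 4 to 8 µg/mL polybrene. Measure indels by sequencing and protein by western blot on days 2, 3, 4, 5 and 7, since mRNA can persist after knockout. Add day 10 for stable proteins or slowly dividing cells. In fast-growing pools, expression changes can fade by about day 7, even for a non-essential gene. This does not hold in every system, so check a few likely targets by qPCR against time-matched controls. Choose the best three guides and the earliest day with clear protein loss and a reproducible response. Declining frameshift frequency warns that knockouts are being outgrown.

For the main experiment, perform three independent transductions of the three guides and two controls, giving 15 samples. Match density, harvest day and sorting gates. Collect at least 100,000 live fluorescent cells for RNA, plus pellets to confirm editing and protein loss. Submit DNase-treated RNA, usually 200 to 500 ng with RIN above 8, for stranded poly(A) sequencing at 25 to 30 million reads.

Accept genes that change consistently with at least two guides, and confirm key ones by guide-resistant cDNA rescue or siRNA. If knockout cells disappear before they can be collected, siRNA at 48 to 72 hours is the easiest fallback.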